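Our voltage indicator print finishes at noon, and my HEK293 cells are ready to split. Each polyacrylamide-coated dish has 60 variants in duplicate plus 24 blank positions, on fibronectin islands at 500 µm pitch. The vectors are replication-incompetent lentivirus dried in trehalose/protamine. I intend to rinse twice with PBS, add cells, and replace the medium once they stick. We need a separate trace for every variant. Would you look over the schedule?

Drop both PBS rinses and the medium replacement. They can increase cross-contamination and blend your variants' traces, perhaps because flowing liquid shifts vector and lightly attached cells between islands. An undisturbed print largely holds its position.

Dispense cells in complete medium gently onto the dried spots, leave them untouched for 30 minutes at room temperature, and incubate them as they are. How much rinsing costs has not been quantified. Score the fraction of fluorescent cells on your 24 blanks, and restore a wash only if it beats an unwashed dish from the same print.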